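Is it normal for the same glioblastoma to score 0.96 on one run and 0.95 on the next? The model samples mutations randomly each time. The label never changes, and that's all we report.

Yes, that's normal. Each run samples a slightly different set of mutations, so a shift of 0.01 is expected, and with a stable label at such a high score there is nothing to fix.

If you'd like identical numbers on reruns, set a fixed random seed and record it with the model version. The variation only matters when a tumour's top two classes are close or its score sits near a reporting cutoff, in which case you can average ten or so runs. This one is fine to report as it is.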